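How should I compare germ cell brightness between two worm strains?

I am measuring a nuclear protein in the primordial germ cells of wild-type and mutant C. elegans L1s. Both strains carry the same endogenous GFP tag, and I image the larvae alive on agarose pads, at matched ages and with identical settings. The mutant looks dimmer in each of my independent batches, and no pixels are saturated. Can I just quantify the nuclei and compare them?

Measure background-subtracted nuclear GFP the same way in both strains, average it per worm, and compare genotypes with batches as your replicates.

Dimness can mislead when L1s are opened with pronase for antibody staining. Strains digest at very different rates, so in that work each tube is watched and stopped as fragments and single cells start to rise. Your larvae are alive and make their own fluorophore, so no reagent has to cross the cuticle. Go ahead with the ordinary comparison, and report a consistent decrease as lower tagged-protein fluorescence.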